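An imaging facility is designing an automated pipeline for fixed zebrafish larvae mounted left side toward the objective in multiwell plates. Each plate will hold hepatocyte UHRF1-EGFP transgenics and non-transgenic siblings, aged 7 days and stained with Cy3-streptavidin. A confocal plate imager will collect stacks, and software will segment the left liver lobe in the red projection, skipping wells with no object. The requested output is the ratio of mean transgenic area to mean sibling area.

Segment transgenic wells on EGFP and sibling wells on Cy3, and validate the masks against anatomy. The reason follows from what a mask measures.

Let A be a group's true mean lobe area and c the share of that area its label reveals. The software returns M = cA. With T for transgenics and S for siblings,

M(T)/M(S) = [A(T)/A(S)] × [c(T)/c(S)].

The output is correct only when the two coverage terms are equal. Applying the same stain does not ensure that. At 7 days, sibling livers still take up Cy3-streptavidin, whereas transgenic livers can show none despite being visible by EGFP. As c(T) approaches zero, so does the ratio, regardless of real size. Skipping empty wells is no remedy, since it could skip the entire transgenic group.

Now replace the transgenic label. At 5 days, green and red areas in the same transgenics are comparable, so their coverage is comparable at that age. Green also persists at 7 days. It is conceivable, though, that it no longer covers all the altered tissue by then, which would push the ratio too low and magnify a true deficit. Coverage must therefore be measured, which leads to this procedure.

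1. Prepare a 5-day plate as well as the 7-day plates, staining the genotypes together.
2. Acquire EGFP, Cy3 and a nuclear counterstain in every well.
3. Assign the segmentation channel by genotype. Keep all comparisons among transgenics in EGFP.
4. Count wells with no red liver and retain them.
5. At each age, outline lobes from the counterstain and calculate c = label area/anatomical area for each available label.
6. Export the channel name with every measurement.

Release the green-to-red ratio when coverage is close to one for both chosen labels. If neither label tracks the anatomical outline, calculate the ratio from anatomical masks in both groups.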